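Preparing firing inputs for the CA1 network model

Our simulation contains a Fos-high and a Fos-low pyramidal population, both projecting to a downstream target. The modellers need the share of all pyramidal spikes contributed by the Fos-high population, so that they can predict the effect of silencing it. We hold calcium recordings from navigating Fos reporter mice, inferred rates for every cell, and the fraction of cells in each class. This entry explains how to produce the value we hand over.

The usual approach is to sum the inferred spikes in each class, which assumes that all cells give equal fluorescence per spike. In slices, however, Fos-induced CA1 pyramidal cells give less. The sum probably understates their share, and the model would then remove too little input when they are silenced.

1. Avoid assigning equal firing just because inferred rates match. Such a match suggests that Fos-high cells produce more spikes or arrange them differently, however many cells were sampled.
2. Image neighbouring cells of each class during current-clamp recording, keeping the indicator and expression method used in vivo. Local measurement matters because existing evidence is scant and may not carry over to other reporters or indicators.
3. Elicit fixed numbers of spikes and bursts, and compare peak, integral and decay of ΔF/F at each number. Size is the essential check, since kinetics and intrinsic properties can match while size differs.
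4. Set g to the Fos-high integral per spike over the Fos-low integral per spike. This quantifies the bias.
5. Where responses are near linear, calculate R = S / g, with S the high-to-low ratio of mean integrated ΔF/F per second per cell in vivo. R estimates relative firing.
6. Convert R to a spike share using fR / (fR + 1 − f), where f is the fraction of cells that are Fos-high. As an arithmetic example only, f = 0.2, S = 1 and g = 0.7 give about 26%, against 20% uncorrected.
7. Pass calibration traces with realistic noise through the pipeline and compare spike recovery by class, because thresholds can add further losses to any inferred rates we supply.
8. Give the modellers a range covering uncertainty across animals and any change in g with spike count. Attach transient rate, amplitude, duration and integral separately, and note that assumptions about bursting need in vivo electrophysiology.
9. If calibration is missing, label the share as a probable underestimate and request runs with higher values, since no standard correction exists.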